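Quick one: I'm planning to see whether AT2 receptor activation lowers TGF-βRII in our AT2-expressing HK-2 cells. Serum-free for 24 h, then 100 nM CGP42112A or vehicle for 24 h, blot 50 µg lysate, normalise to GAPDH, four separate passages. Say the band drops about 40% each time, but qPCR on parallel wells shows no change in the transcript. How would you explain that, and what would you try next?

CGP42112A's selectivity depends on concentration, but 100 nM is a sensible choice. It binds AT2 at around a nanomolar or below and needs roughly micromolar levels to engage AT1 much, so AT2 is the likely target.

A 40% drop across four passages with unchanged mRNA points to post-transcriptional control, most likely faster degradation of TGF-βRII, although reduced translation would also fit. The receptor is continually internalised and then recycled or destroyed, so a modest shift in that balance could easily produce this within 24 h.

I'd first add about 1 µM PD123319, with an antagonist-only arm, expecting it to prevent the drop. Then follow protein and mRNA at 2, 6, 12 and 24 h to find the onset and catch any early transcript dip. A cycloheximide chase will separate the mechanisms: a shorter half-life with agonist means degradation, while an unchanged one points to synthesis. If it's degradation, try short MG132 or bafilomycin treatments to identify the route. Finally, measure TGF-β1-induced phospho-Smad2 to see whether the cells become less responsive.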